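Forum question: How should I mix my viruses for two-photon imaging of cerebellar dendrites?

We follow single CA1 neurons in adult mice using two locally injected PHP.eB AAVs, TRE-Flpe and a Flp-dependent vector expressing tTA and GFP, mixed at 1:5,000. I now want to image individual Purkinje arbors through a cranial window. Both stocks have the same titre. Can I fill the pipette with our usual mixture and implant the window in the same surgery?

Best answer: Start nearer 1:30, and check it in sections before committing to windows. A cell lights up only when leaky Flpe from the driver recombines the GFP amplifier and starts tTA feedback. Genome copy number, promoter activity and leakiness vary between cell types, and Purkinje cells need roughly 30–300 times more driver than CA1. Your usual mixture could leave the window dark.

Combine 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of a twofold-diluted constitutive red marker virus. Also prepare 1:10 and 1:100 by diluting the driver 3.3-fold and 33-fold. Do not thin the whole mixture, because activation falls nonlinearly with genomes per cell.

Inject about 250 nl, with replicates, and count green cells among red Purkinje cells after three weeks. Strong red with little green calls for more driver, while weak red suggests poor delivery or tropism. Choose the ratio that separates arbors just outside the injection centre.

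The 1:30 figure rests on little evidence, so the pilot matters. Monitor cell health during repeated imaging, since prolonged tTA and Flpe expression may be toxic.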